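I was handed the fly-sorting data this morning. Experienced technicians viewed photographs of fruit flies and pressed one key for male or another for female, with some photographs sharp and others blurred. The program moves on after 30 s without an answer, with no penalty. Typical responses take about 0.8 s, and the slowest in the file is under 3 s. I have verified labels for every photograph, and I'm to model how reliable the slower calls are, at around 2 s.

Does the timeout need modelling? It would if it pressed on their natural pace. With a familiar window of about a second and a half, people can lower their standard of evidence as they go, rarely timing out but ending near chance. Here the limit is over ten times the slowest response. Nobody is running out of time, so I'll use an ordinary fixed-bound diffusion model.

For each technician, I'll estimate boundary separation, starting point, non-decision time, drift for each image type and drift variability. Then I'll simulate accuracy against response time, read it off at 2 s and give a confidence interval across technicians. I expect slower calls to be somewhat worse, since ambiguous flies take longer, but I have no reason to force the curve to 50%. Extrapolating to 30 s would be meaningless.

Reports differ on when bounds really stay fixed, so I'll overlay the predictions on observed accuracy and response time distributions. Anyone reusing these fits should inspect that plot too.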